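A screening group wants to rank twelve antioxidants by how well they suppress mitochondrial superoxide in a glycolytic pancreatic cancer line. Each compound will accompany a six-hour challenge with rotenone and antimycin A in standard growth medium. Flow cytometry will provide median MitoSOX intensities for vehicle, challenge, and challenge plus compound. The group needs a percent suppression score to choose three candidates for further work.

Each intensity combines background fluorescence with dye oxidized during staining. Call the unchallenged median B and the challenged median P. The induced signal is then D = P − B. A compound that removes a fraction f of it gives T = B + (1 − f)D, so:

Percent suppression = 100 × (P − T)/(P − B).

An error e in T therefore shifts the score by 100e/D points. As D approaches zero, noise decides the ranking.

Standard medium risks exactly this. Glycolytic cells with glucose may show almost no rise after hours of respiratory inhibition, even at high doses. A plausible but untested reason is that glucose provides ATP and NADPH for antioxidant defense. Removing glucose alone also does little, whereas removing it during inhibition can make D large. The procedure follows from this.

1. Grow cells normally, then wash twice with warm PBS.
2. Supply glucose-free medium containing normal cystine and glutamine, ideally with dialyzed serum.
3. Include 0.5 µM rotenone and 100 µM antimycin A, with or without each candidate. Substitute 1–10 µM antimycin if a pilot shows it suffices.
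4. After 4–6 hours, load 5 µM MitoSOX for 30 minutes in glucose-free buffer, using less if localization is not mitochondrial.
5. Wash and measure promptly, gating with a compatible viability stain.
6. Calculate the scores, taking B from vehicle wells in the same glucose-free medium.

The evidence is limited and laboratories disagree, so first measure D both with and without glucose. Screen only when it comfortably exceeds replicate scatter, and use the shortest adequate challenge. High-SLC7A11 cells may need less than four hours because starvation can kill them by disulfidptosis. Finally, SOD2 overexpression should largely collapse D if the quantity being scored really reflects mitochondrial superoxide.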